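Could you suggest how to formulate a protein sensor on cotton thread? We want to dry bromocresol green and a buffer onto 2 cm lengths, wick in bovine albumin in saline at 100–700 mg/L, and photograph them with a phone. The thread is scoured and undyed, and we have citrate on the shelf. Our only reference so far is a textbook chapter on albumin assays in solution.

You'll be taking chemistry described for a liquid and drying it onto fibres. On paper, that move can leave the textbook conditions too acidic for a strong response. The explanation is open, although a wetted spot needn't share the pH of the buffer that was applied.

Your chapter will point you towards about pH 4, to keep the blank yellow. If thread behaves like paper, you'd get a weak colour change and might abandon a usable material. Both are cellulose, but that only makes it a suspicion.

Use the filter paper conditions as your first guess: 2.5 mM dye in 10 mM citrate at pH 5, which on paper can give two to three times the slope of pH 4. Prepare threads at pH 4, 5 and 6, run triplicate calibrations in one sitting, and read the red channel at 15 minutes. Next vary the citrate, bearing in mind that on paper 50 mM weakens the response and 100 mM makes it non-linear. Choose by slope, detection limit and linearity across your range, even if the winning blank isn't the yellowest.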